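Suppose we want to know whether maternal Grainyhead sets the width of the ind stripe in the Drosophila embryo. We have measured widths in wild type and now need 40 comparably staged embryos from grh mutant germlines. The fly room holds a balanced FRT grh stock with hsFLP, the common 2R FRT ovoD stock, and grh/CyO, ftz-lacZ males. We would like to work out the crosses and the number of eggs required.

The telling detail is the pairing of grh with the common 2R ovoD chromosome, a lethal combination. An insertion in grh is the probable explanation, though it is unmapped. Balanced parents normally give one-third non-balancer survivors, hence one-sixth useful daughters. Multiplying by a viability near zero leaves essentially none.

We therefore need a viable homolog that labels eggs, such as ubi-GFP with the matching FRT. Heat-shocking hsFLP/+; FRT grh/FRT ubi-GFP larvae yields germ cells with two, one or no GFP copies. The first two classes make fluorescent eggs, and the last is grh/grh. It follows that we should use GFP-free fathers and hand-pick nonfluorescent embryos before fixation.

If a pilot gives a nonfluorescent fraction f and a correctly staged recovery s, screening N eggs yields Nfs embryos. Thus N = 40/(fs).

Finally, half inherit the paternal balancer. If ftz-lacZ is detected with probability d, the unstained fraction is 1 − d/2. Without maternal grh, d may approach zero, doubling the apparent nulls. If staining falls well below half, zygotic genotype remains unknown until another marker is validated.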